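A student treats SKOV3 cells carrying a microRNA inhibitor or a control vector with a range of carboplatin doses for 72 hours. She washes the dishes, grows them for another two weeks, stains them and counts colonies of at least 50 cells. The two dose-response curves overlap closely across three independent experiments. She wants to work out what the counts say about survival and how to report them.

Carboplatin resistance can be hidden when an early stain includes cells that have yet to die. Here, scoring required repeated division over two further weeks, so arrested, doomed cells do not count, and the ordinary calculation holds.

Seeding N cells with plating efficiency P gives NP untreated colonies. If a fraction S survives treatment, the count becomes C = NPS. Therefore S = C/(NP), with P taken from each line's untreated dishes.

She should compare S across doses as usual and report no detectable difference in clonogenic survival after a 72-hour exposure.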